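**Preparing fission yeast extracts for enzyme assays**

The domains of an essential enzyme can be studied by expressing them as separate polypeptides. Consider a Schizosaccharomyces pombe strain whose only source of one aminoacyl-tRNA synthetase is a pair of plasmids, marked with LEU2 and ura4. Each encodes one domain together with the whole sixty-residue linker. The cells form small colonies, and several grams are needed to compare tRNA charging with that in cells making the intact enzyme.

Such a strain should be propagated throughout in minimal medium lacking leucine and uracil. Rich medium seems safe because both domains are indispensable, but the linker DNA occurs on both plasmids. Recombination there can restore a continuous gene and free the cell from one plasmid. The faster descendants then supply intact enzyme, which is wrongly credited to the separated domains.

Apply double selection to stock plates, starters, precultures and the production culture, since even one unselected night may be too long. Measure the doubling time in that medium and multiply it by log2(target OD/starting OD) to schedule each stage. Harvest during logarithmic growth, obtaining extra material by increasing the volume. The intact control should carry both markers and grow in the same medium.

Selection probably removes recombinants that lose a marker, but it cannot remove those that keep both. The precaution also rests on limited experience in budding yeast. Therefore, immunoblot each extract beside the control with antibodies recognising both domains, and assay only extracts with no detectable full-length enzyme.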